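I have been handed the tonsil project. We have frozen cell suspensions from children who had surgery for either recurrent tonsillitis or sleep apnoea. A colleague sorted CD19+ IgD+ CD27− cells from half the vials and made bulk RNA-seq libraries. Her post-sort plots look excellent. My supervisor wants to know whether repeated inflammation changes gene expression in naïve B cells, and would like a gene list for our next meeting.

A quick gene list could credit inflammation with changing naïve cells when one group's tubes simply contain more memory cells. The post-sort plots cannot exclude that, because they reuse the markers that chose the cells.

How likely is it? In blood, software gating of CITE-seq protein counts can leave this gate almost one-third memory, depending on disease. Fluorescence sorting seems much cleaner, for unexplained reasons. Reports are mixed and tonsil may differ, so I need to measure our fractions.

First I'll review the CD19, IgD, IgM, CD27 and CD38 gates, record their definitions, and count the mixed IgD− CD27− population separately.

The essential job is reconstructing receptors from each child's reads. Naïve sequences should be IgM/IgD and essentially germline. Isotype alone would miss unswitched memory, so I'll count mutations per sequence. One or two prove little, whereas ten or so suggest memory. Plasmablasts produce so much immunoglobulin RNA that their read share will exaggerate their numbers. Then I'll compare contamination between the surgical groups.

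If the fractions are clean, I keep the sort. Otherwise, I can try the remaining vials with polygons around the dense population on CD20 versus CD24, then CD21 versus CD24, keeping CD20-low/mid, CD24-low/mid, CD21-mid cells. These boundaries have only computational support, from blood, and would probably leave most contaminants behind. They also sacrifice many cells, including CD21-low ones, so I'd pilot yield in both groups.

If we obtain tonsil multi-omic data, I could annotate cells using all modalities, rank lineage markers by how well they separate true naïve cells from contaminants, and assess purity and recovery in held-out donors.

Tighter gates won't guarantee balanced groups, so I'd repeat the receptor check afterwards. Any remaining imbalance goes into a sensitivity analysis, or I confirm the genes in single cells before calling them intrinsic.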